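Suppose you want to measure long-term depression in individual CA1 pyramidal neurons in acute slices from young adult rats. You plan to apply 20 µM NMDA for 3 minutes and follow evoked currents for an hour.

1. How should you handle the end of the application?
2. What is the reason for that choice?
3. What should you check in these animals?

1. Switch immediately to 100 µM APV for 5 minutes, keeping 1.3 mM Mg²⁺ and 1 mM ascorbate in the bath throughout, unless you have confirmed that rat cells recover with washing alone.

2. In young adult mouse slices, experience shows that this pulse can permanently depolarize some neurons, and discarding them can favor resistant cells. Blocking receptors afterward still allows depression, though its benefit over washout is unmeasured.

3. Rats may differ, so verify repolarization and depression, include APV-only controls, and count all losses. If failures persist, shorten the pulse and recheck depression.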